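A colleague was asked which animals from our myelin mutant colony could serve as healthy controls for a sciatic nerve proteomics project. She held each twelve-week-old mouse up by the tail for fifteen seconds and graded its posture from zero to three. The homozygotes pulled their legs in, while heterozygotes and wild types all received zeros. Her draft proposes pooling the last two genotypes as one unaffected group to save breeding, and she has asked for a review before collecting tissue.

The pooling should wait, because those zeros establish only that the mice did not clasp within fifteen seconds. Animals with mild neuropathy can stay spread for a minute or two and then slowly close, while most wild types keep their legs apart for six minutes. If the heterozygotes are mildly affected, pooling would put diseased nerve into the reference group and could hide the protein changes she wants to find. The main repair is a longer observation, done as follows.

First, obtain ethical approval for six minutes of continuous suspension. Test the heterozygotes and their wild-type littermates. The homozygotes already clasp and can be spared the stress.

Second, hang each mouse by the tail from a fixed support and film the entire period with its abdomen in view, stopping if it becomes distressed. Do not divide the time into trials with rests. Fatigue might explain the delayed closure, although that is untested.

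Third, settle the measurement rules in advance and conceal genotypes from the scorer. A sensible but unvalidated rule is to draw a line from the tail base to each heel every ten seconds and record the angle between them, omitting frames with twisting or climbing.

Fourth, average each animal's angles over 1–2 minutes and over 4–5 minutes. Compare genotypes in both windows, counting each mouse once and making the later window primary. Subtract the early angle from the late one, so that a negative value indicates closure.

Fifth, take the normal range from the wild types, as no universal cutoff exists. If they do not mostly stay open, examine the setup and background strain. Plot the angle by minute too, since the windows rest on one model at one age.

Finally, corroborate with rotarod and nerve conduction. Late narrowing argues against pooling, and even a normal six-minute posture cannot by itself certify healthy nerves.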